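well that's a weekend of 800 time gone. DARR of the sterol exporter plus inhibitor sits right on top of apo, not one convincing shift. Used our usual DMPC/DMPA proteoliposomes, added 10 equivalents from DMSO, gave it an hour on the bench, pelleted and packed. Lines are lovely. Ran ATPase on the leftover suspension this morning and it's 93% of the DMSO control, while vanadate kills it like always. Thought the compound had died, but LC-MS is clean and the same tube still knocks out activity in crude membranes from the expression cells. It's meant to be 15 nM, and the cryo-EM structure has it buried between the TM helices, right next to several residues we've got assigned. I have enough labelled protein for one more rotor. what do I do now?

Hold the last rotor until you see inhibition in proteoliposomes. My best bet is the lipid. Your inhibitor probably enters through the bilayer, and ten equivalents can do little in DMPC/DMPA yet suffice in native-like lipids, possibly through better penetration. Thin, sterol-free DMPC/DMPA may also support basal ATPase without the conformation your inhibitor binds. Next is delivery, because that mixture is largely gel phase on the bench and the compound may have precipitated.

Use unlabelled protein to separate these:

1. Run dose responses from 1 to at least 300 equivalents in your current vesicles, comparing bench addition, an hour at 37 °C with freeze-thaw cycles, and compound included during reconstitution. Rescue at low dose points to delivery. Detergent removal can strip compound, so top it up afterwards.
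2. In parallel, titrate in POPC/POPE/POPG at 3:1:1 with and without 20 mol% cholesterol, plus the cryo-EM lipids if applicable. Match lipid-to-protein ratios and give each its own DMSO control. If these need much less compound, change lipids, since hundreds of equivalents can disrupt the bilayer.
3. Add empty DMPC/DMPA vesicles to the crude membrane assay at matching lipid concentration. Lost inhibition means lipid is soaking up compound, so use less lipid or dose at 1 to 2 mol% if you're below that.
4. If nothing works, copy any nucleotide or trapping conditions from the structure, and test inhibition before reconstitution in case purification removed something essential.

Before packing, confirm inhibition on an aliquot and keep compound in all buffers. New lipids can shift peaks themselves and need a matched apo spectrum, so split the sample if sensitivity allows.

Your existing rotors are also reusable material. If warming rescues inhibition, unpack and re-treat that sample first.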